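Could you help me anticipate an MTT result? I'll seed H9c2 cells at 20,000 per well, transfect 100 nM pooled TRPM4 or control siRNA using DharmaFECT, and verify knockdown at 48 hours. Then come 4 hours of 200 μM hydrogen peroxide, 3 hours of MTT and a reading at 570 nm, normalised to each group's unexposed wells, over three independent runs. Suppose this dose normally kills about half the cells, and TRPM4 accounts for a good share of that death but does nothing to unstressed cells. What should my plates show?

The final absorbance begins with the number of living cells in each well. During the 48 hours after transfection, cells can divide, die or detach, and lipid with 100 nM siRNA may cost some of them or provoke a protective stress response. However, both groups receive the same reagent and RNA load, and each is divided by its own unexposed wells, so baseline losses cancel. A shared change in peroxide sensitivity would move the control away from 50% without creating a gap between groups. To hide the effect, it would have to abolish most of the killing or kill nearly everything, which is unlikely with a tolerated transfection. Pooling also dilutes sequence-specific off-target effects.

Peroxide then enters the cells or is consumed by them and by the medium, particularly if pyruvate is present. Denser wells clear it faster, but TRPM4 loss does nothing to unstressed cells, so both groups should have similar density and receive a similar effective dose. The stated killing of about half already allows for this consumption under the usual conditions.

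Surviving cells next reduce MTT to formazan. Dead cells contribute little, and injured cells may contribute less than healthy ones, so the signal reflects metabolic activity as well as survival. Some crystals can be lost on aspiration or remain undissolved, but ordinary handling should not favour either siRNA. These effects may shift the percentages modestly without reversing their order.

The plates should therefore show similar absorbance in the two unexposed groups, about 50% of the unexposed signal in peroxide-treated control wells, and a clearly higher value in peroxide-treated knockdown wells. As a rough illustration, if TRPM4 accounts for half to two-thirds of the death and knockdown removes about 80% of that contribution, the knockdown wells would read about 70–77%, with visibly more purple. Rescue should be partial, because residual channel and TRPM4-independent injury remain.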